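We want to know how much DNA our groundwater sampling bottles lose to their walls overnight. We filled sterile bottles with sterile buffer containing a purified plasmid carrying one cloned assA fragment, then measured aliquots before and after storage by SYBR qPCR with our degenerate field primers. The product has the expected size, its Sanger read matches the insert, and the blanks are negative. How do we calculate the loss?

SYBR reports all double-stranded product, so signal equals target signal plus signal from anything else amplified. In environmental DNA, broad primers can make that second term large by copying many unrelated genes, which a gel and a Sanger read may hide. Such counts need deep sequencing and uncontaminated comparisons.

Here the only template is one purified plasmid, so there are no community genes to supply that term. Apparent copies can therefore be read as target copies. Convert both measurements using the standard curve, and calculate fractional loss = 1 − (concentration after storage / concentration before storage).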